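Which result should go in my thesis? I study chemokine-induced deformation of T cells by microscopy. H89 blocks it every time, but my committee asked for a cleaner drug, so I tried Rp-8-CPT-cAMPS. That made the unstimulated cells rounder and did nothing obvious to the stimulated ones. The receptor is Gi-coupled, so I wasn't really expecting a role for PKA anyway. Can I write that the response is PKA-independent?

Not yet. The most useful thing you can do is repeat the experiment with less chemokine.

Your cleaner drug competes with cAMP, so the amount needed grows as cAMP rises. Approximately, IC50 = Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP concentration for half-maximal activation. An effect confined to resting cells fits an antagonist that gets outcompeted on stimulation. H89 competes with ATP and would keep working. Nor does Gi settle the matter, because CXCL12 causes a modest, brief cAMP increase in CEM T cells.

1. Keep the antagonist fixed, for example at 200 µM for 30 minutes, and titrate the chemokine down, including a dose three to four times lower. Use one where vehicle cells still clearly deform. Coated and soluble ligand need separate titrations.

2. At about five minutes, measure roundness, 4 × area/(π × major axis²). Ask whether the drug shrinks the change from its own unstimulated baseline, since you already know that baseline moves.

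3. Add soluble ligand while imaging cAMP and PKA biosensors every ten seconds. Look for signals within tens of seconds, ahead of deformation. Calcium drives at least part of the rise in CEM cells, which you can test in yours with BAPTA-AM (20 µM, 30 minutes).

4. Try cell-permeant Ht31 (20 µM, one hour) beside its inactive control at your original dose. It detaches type II PKA from its anchors regardless of cAMP.

Don't substitute forskolin for chemokine, as its large, lasting cAMP signal rounds T cells.

If PKA activates first, the antagonist works at weaker stimulation, and Ht31 agrees, write that PKA contributes and show both doses. Until then, write "unresolved." This explanation rests mostly on pharmacology in one line, so check whether PKA really escapes at your high dose. If it stays suppressed while cells deform, investigate H89's other targets.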